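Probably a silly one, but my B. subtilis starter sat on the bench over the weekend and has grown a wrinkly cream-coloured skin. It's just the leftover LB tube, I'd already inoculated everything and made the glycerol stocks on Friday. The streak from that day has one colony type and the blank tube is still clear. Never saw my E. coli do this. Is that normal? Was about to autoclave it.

Yes, that's normal. The skin is a pellicle, the floating biofilm that B. subtilis forms in still liquid, where the cells gather at the surface for oxygen. Cream and wrinkly is just how it should look, and common lab E. coli strains rarely make one in LB.

Your uniform streak and clear blank give no reason to suspect contamination, and Friday's cultures and stocks are unaffected by what the leftovers did afterwards. Loosen the cap and autoclave it as planned.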